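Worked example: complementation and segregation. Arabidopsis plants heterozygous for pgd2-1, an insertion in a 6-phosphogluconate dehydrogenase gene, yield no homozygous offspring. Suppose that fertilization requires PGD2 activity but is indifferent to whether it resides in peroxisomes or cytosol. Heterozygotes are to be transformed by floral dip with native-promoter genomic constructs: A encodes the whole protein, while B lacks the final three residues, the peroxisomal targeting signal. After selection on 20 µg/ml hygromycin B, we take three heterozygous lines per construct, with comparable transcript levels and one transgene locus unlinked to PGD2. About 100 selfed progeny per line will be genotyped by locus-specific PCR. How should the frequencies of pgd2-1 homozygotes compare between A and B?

Let's start with what B makes. Without its targeting signal, the protein should stay in the cytosol, which by our assumption is an acceptable place for it. We then need it to be active and present in the gametophytes.

Could the deletion damage the enzyme? Matching transcripts doesn't guarantee matching activity, and the C-terminal region of this enzyme family contributes to the dimer and its substrate site. However, a peroxisomal targeting tripeptide must be exposed to its receptor, and it lies beyond the conserved catalytic structure. Removing it would have to push activity below the threshold for fertilization, which is unlikely. The shared native promoter should supply both proteins in the right cells.

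Now we count. With one hemizygous, unlinked transgene, a quarter of gametes carry pgd2-1 with the transgene and a quarter carry it without. If fertilization fails only when both partners lack activity, we lose one of sixteen combinations, and three of the remaining fifteen are homozygotes, giving 20%. If unrescued mutant pollen always fails, a third of successful pollen and half the eggs carry pgd2-1, giving about 17%. These figures assume we genotype unselected progeny and that our PCR distinguishes the endogenous locus from the transgene. The details of transmission affect both constructs equally.

We therefore expect A and B to give homozygotes at about the same frequency, roughly 17–20 per 100 progeny, all carrying the transgene. Sampling alone gives a standard deviation of about four plants per line.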